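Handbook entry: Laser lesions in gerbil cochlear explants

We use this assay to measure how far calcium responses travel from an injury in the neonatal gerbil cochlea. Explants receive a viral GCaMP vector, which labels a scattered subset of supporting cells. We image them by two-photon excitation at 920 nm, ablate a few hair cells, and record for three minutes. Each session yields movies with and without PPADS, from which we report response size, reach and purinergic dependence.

Lesion explants that lack GCaMP alongside every experimental series. Injured cochlear epithelium can brighten without any indicator, probably because ATP shrinks supporting cells and alters their optics. The evidence is limited and comes from mice, so measure the effect in gerbils yourself.

1. Prepare unlabelled explants from several littermates, because this brightening comes and goes between recordings.
2. Match age, turn, depth, power, gain and lesion size, so that intensities are comparable.
3. Stain for GFP and outline expressing cells separately from hazy patches, because an indicator signal should respect cell borders.
4. Subtract a quiet background, average the 30 seconds before ablation for F₀, and compare groups by ΔF = F − F₀. Using ΔF/F₀ alone exaggerates changes in dim tissue.
5. In both groups, lesion fresh sites before and during PPADS, with drug-free pairs to reveal order effects. The indicator-independent signal also lasts about a minute and falls with PPADS, so neither feature identifies calcium.
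6. Report calcium only where brightening follows labelled cells and both its size and its drug-induced drop clearly exceed those in unlabelled explants.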